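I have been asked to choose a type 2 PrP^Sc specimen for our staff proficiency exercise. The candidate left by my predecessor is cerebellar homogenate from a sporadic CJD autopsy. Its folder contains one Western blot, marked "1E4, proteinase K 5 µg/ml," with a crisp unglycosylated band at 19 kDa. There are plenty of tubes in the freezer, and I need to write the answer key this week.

What catches my eye is 1E4 paired with so little enzyme. My instinct says that incomplete cutting should leave bigger pieces, but with this antibody, lightly digested type 1 can appear at 19 kDa. So can abnormal PrP that is mostly protease-sensitive. I could end up failing a colleague for correctly answering "type 1."

I need to see what outlasts 25 µg/ml. I'll treat matched portions at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, then blot with both 1E4 and 3F4. Independently typed standards and non-CJD brain will go through everything too. I'll trust only doses giving 21 kDa for type 1, 19 kDa for type 2 and a clean negative, probably 50 and above.

If my candidate holds at 19 kDa there with both antibodies, I can use it. If 21 kDa takes over, it is type 1. If it disappears, it needs a separate investigation.

Evidence for this shift is too thin for me to guess the odds. Meanwhile, I'm labeling the box "type undetermined."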